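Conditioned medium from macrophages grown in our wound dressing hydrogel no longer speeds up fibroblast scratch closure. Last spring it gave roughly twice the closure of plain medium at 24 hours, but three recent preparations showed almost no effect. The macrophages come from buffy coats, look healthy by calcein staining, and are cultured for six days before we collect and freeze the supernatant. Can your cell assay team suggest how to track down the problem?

Our best bet is that the macrophages are secreting a different mix of factors, because of new donors or a changed reagent lot. Calcein shows that they are alive, but says little about their number or phenotype. Check the scratch assay first, though, because that is the quickest cause to exclude.

Compare the raw closure in your plain medium controls with last spring's. If the controls now close faster, you may have lost the window for seeing an effect. On one plate, test the three recent preparations, any remaining spring supernatant, plain medium and a positive control such as 10% FBS or 10 to 20 ng/mL PDGF-BB. Use low-passage fibroblasts, match serum across the test samples, ideally at 1% or less, and image at 0, 12 and 24 hours.

If the positive control fails to beat plain medium, thaw earlier fibroblasts and check serum and mycoplasma. If the spring sample works and the new ones don't, the problem is in production. An inactive spring sample is less informative, as it may have deteriorated in storage.

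For a production problem, split cells from at least three donors between gel and plastic, comparing old and new lots where available. Start with serum and M-CSF, then the hydrogel. Differences that follow the donor call for more donors, tested individually, while those that follow a lot call for replacing it. Loss of activity only in gel points to its batch, sterilisation or endotoxin content. High TNF in your stored supernatants would support an inflammatory shift. Include medium incubated with cell-free gel, since the dressing may release or bind active substances itself.

Finally, standardise collection, because spent medium can mask a benefit. Change to low-serum medium on day six, collect after 24 hours, spin it clear and freeze single-use aliquots at −80 °C. Normalise to cell number or DNA, and test at 25% and 50% in fresh medium. If activity still doesn't return across several donors, last spring's result may have been donor-specific.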